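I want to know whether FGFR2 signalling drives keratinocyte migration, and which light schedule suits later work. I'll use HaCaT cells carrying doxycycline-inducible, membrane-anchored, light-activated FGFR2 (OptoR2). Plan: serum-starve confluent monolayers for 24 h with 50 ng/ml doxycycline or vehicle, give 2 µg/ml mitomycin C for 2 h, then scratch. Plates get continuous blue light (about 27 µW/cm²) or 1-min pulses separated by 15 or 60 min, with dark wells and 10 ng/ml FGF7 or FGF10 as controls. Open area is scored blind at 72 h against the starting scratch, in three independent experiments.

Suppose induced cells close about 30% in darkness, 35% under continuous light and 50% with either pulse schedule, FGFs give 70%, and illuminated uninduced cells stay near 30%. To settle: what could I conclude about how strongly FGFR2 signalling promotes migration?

Let's put the gains over darkness on the board: 5 percentage points for continuous light, 20 for pulses and 40 for FGFs. Mitomycin largely removes proliferation as an explanation. Light toxicity would have to erase about 15 points under continuous illumination, yet lit uninduced cells close normally, so that is unlikely.

What stands out is that the most light gives the least response, and pulsing four times as often adds nothing. We are treating light as a proxy for signalling over 72 hours, but activated receptor kinases are internalized and degraded, and they induce feedback inhibitors. These processes take minutes to hours. If signalling faded within the first half day, we would get just this sort of small gain, and pulses could be fading too. The uninduced controls cannot reveal that because they lack the receptor. Doxycycline running down over the four days could compound the loss.

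The gap to FGF7 and FGF10 doesn't measure the pathway's limits either. They act through native FGFR2b, with different abundance and trafficking, and they show us that this pathway can more than double closure.

We can conclude that FGFR2 activation promotes migration, but the 20-point optogenetic gain is only a lower bound on its capacity. The continuous result most likely reflects receptor loss or desensitization. To distinguish them, we should blot OptoR2 and phospho-ERK at roughly 0, 1, 6, 24, 48 and 72 hours under each schedule, including the response to a fresh pulse, while replenishing doxycycline and imaging closure earlier. One minute every hour is the best provisional schedule, subject to its still producing a signal late in the assay.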